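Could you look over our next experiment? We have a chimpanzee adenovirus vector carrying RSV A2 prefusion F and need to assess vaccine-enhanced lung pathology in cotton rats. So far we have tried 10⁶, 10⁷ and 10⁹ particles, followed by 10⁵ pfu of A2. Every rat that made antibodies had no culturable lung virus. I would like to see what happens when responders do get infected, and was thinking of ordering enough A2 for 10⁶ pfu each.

I would hold that order. Your vector seems to behave like Ad26 prefusion F vaccines, where seroconversion all but ensures matched protection. Extra A2 rarely overcomes that and tends to raise alveolitis even in unvaccinated rats. You need a subgroup mismatch together with a barely effective vaccine dose, because solid responses cross-protect.

Start by titrating your vector in two- to threefold steps until about a quarter of the rats fail to develop either binding or neutralizing antibodies. For Ad26, the useful range is 2×10⁵ to 6×10⁵ particles, but it is unverified for your platform. At week seven, challenge these pilot animals with 10⁵ pfu of RSV B Wash 18537, and culture their lungs five days afterward.

Use the proportion with both antibodies and virus to size the main experiment. If a third qualify and you want 15, enroll 45 plus a margin. Keep a fully protective arm too.

Evaluate infected responders on their own against mock, prior-infection and formalin-inactivated vaccine controls, after verifying that the inactivated vaccine significantly worsened alveolitis.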